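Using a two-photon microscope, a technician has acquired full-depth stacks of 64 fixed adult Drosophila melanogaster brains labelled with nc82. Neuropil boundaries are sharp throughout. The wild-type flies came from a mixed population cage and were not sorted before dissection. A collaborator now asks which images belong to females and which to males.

**What would most people try first, and how well does it work?**

Most would compare antennal lobe glomeruli such as DA1 and assume that the rest of the brain is alike in both sexes. That can misassign something like 15% of brains, because it ignores the strongest differences, which straddle the conventional compartments of the protocerebrum.

**What should the technician do instead?**

He should study reference brains of known sex slice by slice at equivalent depths, then examine the same places in each unknown. The ring encircling the mushroom body peduncle, the arch crossing above the central complex and their lateral junction come first. The pars intercerebralis region at the dorsal midline comes next. Enlargement across these sites indicates a male. At around 40% in volume, the difference is visible without aligning the stacks.

**Does the microscope change the answer?**

The anatomy is the same, so clear images should permit nearly perfect calls. However, the evidence comes from confocal work in one laboratory. He should confirm his accuracy by blindly scoring two-photon stacks from fresh flies whose sex a colleague has recorded.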